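You might hastily conclude that a bacterial gene hardly matters if repressing it from inoculation slows growth only modestly. Yet for a gene needed to digest the sole food source, repression begun later can bite harder. Possibly the early start lets weakly repressed cells fill the flask.

Similarly, a plasmid encoding an antiviral defence can emerge from a routine cloning strain with disabling mutations, making a harmless alteration look ruinous. The working system may hurt that host, favouring broken copies. Both cases suggest that growth chooses what we eventually examine.

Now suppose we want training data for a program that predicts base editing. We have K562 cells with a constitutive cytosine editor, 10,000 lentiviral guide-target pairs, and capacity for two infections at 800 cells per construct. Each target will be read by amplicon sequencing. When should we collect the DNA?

Again, multiplication separates an imposed cost from its measurement, giving cells that evade it time to prevail. The editor corresponds to the repression or the defence, and barely active cells to the escapers. If they spread, our program learns efficiencies that are too low.

Toxicity remains unproven, and the timing comes from experience: editing can sink and replicates diverge from about three weeks, despite permanent edits and generous coverage. So aim for days 10, 14 and 17, bracketed by days 3, 6, 21 and 27. Plot mean C-to-T editing at positions 4–8, find the consecutive days where it is near its peak and replicates agree, and pool those reads within each replicate.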